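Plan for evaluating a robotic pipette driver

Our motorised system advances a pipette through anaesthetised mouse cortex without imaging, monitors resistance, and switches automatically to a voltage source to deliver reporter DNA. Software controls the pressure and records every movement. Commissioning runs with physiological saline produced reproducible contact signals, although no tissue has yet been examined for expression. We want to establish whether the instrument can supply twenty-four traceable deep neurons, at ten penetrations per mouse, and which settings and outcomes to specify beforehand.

The obvious first move would be to add DNA to the commissioning saline and score the robot on contacts detected. That score could look excellent while no neurons express, because sodium-based filling solutions can fail at labelling without impairing detection. Automation does not remove this problem. Our primary outcome will therefore be histologically verified neurons per penetration, counting rejected penetrations in the denominator.

Every pipette will contain internal solution composed of 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. It will be filtered after addition of plasmid (50–300 ng/µl) and a fluorescent dye for spotting blockages.

The controller will insert a 4–12 MΩ pipette under about 150 mbar, reduce this to 15 mbar at search depth, and travel at 2 µm per second. It will halt when successive readings climb to 8–10% over baseline and vent the line without suction. A continued rise will indicate good contact, while a sharp drop will trigger tip clearing and a new search.

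Each contact will be recorded for 1–2 minutes. Silent contacts will receive single 2–5 ms injections of 10–200 nA and will be rejected if no spike follows. Accepted cells will be electroporated at an initial −12 V, using 0.5–2 ms pulses at 50 Hz for about one second. Logged sites will be at least 200 µm apart, and perfusion will follow in 4–7 days.

Dividing twenty-four cells by the product of ten penetrations, a provisional yield of one in six and an assumed usable fraction of 0.7 gives twenty-one mice. The solution choice and yield are not widely replicated, so three extra pilot brains will be matched to the logs first and both rates revised. Absent labelling will prompt solution and plasmid checks before any software changes. Clustered labelling will prompt a lower voltage.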